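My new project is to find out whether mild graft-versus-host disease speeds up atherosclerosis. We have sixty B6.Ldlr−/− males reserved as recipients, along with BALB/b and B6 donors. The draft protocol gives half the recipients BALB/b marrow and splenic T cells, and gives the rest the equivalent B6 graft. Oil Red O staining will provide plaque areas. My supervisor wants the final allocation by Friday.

The graft will supply the macrophages that build plaque, so this draft changes inherited susceptibility along with alloreactivity. BALB strains resist atherosclerosis. Their grafts could leave smaller plaques than B6 grafts even if their T cells do harm, and I would mistake that for protection.

I will therefore make four concurrent groups of fifteen. My main comparison is BALB/b marrow with versus without T cells, since marrow alone provokes little graft-versus-host disease. The corresponding B6 pair only checks that the effect needs a mismatch.

For each donor, D is mean plaque area with T cells minus mean area without them. I expect a positive BALB/b D and a B6 D near zero, and will test the donor-by-T-cell interaction.

I will use 9 Gy, five million marrow cells and, where assigned, five million T cells, with eight weeks of western diet from day ten. I will measure root and whole-aorta plaque, aortic T cells and cholesterol fractions.

Laboratories disagree about this effect, so a pilot must check it, along with group size, weight and survival.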